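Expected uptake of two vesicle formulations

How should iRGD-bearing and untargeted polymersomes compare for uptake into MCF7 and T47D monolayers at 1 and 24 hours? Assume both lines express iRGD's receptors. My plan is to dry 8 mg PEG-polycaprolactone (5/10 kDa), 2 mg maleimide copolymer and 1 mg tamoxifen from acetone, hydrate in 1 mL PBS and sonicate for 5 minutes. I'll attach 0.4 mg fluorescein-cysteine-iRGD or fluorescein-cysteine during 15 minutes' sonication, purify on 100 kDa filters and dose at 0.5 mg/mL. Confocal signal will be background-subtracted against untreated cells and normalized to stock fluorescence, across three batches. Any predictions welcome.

What I'm really counting is fluorescein, so I'll start with its attachment. Assuming a roughly 15 kDa copolymer, there is about 130 nmol of maleimide, against roughly 270 nmol of peptide or 800 nmol of fluorescein-cysteine. Both thiols are in excess, so labeling should be broadly similar. Unreacted label passes through the 100 kDa filter with adequate washing, and stock normalization corrects for remaining brightness differences.

Could attachment change the vesicles themselves? I'm adding a roughly 1.5 kDa ligand to at most a fifth of the 15 kDa chains, and both preparations get the same sonication. Mimicking targeting would take substantial aggregation or a large size shift, whereas I expect a small change. Light scattering on each batch would confirm that.

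The tamoxifen travels along too. Complete retention would give roughly 130 μM at this dose, which would be toxic if free. However, some will be lost in preparation, and much of the remainder should stay partitioned in polycaprolactone or bind any serum protein. Both formulations carry it, so I would check loading and 24-hour viability, but I don't expect it to reverse the ranking.

At the cells, PEG limits nonspecific binding, while iRGD offers integrin binding followed by cleavage and neuropilin-1-mediated entry. Washing removes unbound vesicles, and confocal sections help separate surface from internal signal. Acidic endosomes then dim fluorescein, so late uptake will be underestimated in both groups, probably without erasing their difference.

I predict higher uptake of iRGD polymersomes in both MCF7 and T47D. The advantage should be emerging at 1 hour, when signals are weak, and be clear at 24 hours, with more intracellular puncta. Untargeted vesicles should accumulate more slowly through nonspecific endocytosis. I wouldn't predict an exact fold difference, but the comparison is sound.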